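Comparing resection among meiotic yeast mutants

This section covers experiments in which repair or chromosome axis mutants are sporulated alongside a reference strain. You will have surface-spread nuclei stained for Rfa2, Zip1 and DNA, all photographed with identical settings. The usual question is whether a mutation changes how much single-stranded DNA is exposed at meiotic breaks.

1. Avoid relying on whole-nucleus Rfa2 totals. They include any large RPA clumps in DAPI-poor regions, which become commoner as Red1 decreases.
2. Stain matched rad50S strains. Their breaks stay unresected, revealing staining unrelated to resection.
3. Define clumps on those controls by size and weak DAPI, because real tracks can also be bright.
4. Score clumps and chromosomal signal separately, retaining affected nuclei to avoid selection bias.
5. Establish tract length by hotspot Southern blot, because masking is unvalidated. Distrust the images unless corrected rad50S signal nears baseline.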